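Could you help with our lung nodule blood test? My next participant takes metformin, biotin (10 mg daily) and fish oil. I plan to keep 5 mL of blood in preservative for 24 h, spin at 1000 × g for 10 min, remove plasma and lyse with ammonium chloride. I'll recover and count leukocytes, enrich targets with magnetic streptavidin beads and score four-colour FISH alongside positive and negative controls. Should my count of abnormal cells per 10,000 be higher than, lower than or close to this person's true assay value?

The medication worth examining is biotin, because free biotin can occupy streptavidin and prevent capture. The issue is how much reaches the beads.

A 10 mg dose gives a peak plasma concentration of very roughly 100 ng/mL, or 400 nM. The approximately 3 mL of plasma in the tube would therefore hold about 1 nmol. Streptavidin beads typically bind several hundred to a few thousand picomoles of free biotin per milligram, so a working dose might offer roughly 100 to 1,000 pmol of sites. Adding beads directly to whole blood could thus cause real interference.

Here, however, the plasma is removed first, leaving perhaps 10–20%, or 100–200 pmol. Lysis then dilutes the remainder into tens of millilitres, and recovering the leukocytes discards about 99% of that liquid, along with biotin released from red cells. Roughly 1–3 pmol remains, and any further wash lowers it again. That is a few percent of bead capacity at worst. Carryover would have to be tens of times greater to compete seriously.

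Biotin held inside the leukocytes is a second possible source, since it travels with the pellet. Much of it is covalently attached to intracellular carboxylases, which beads cannot reach in intact cells, and the small free pool is unlikely to leak enough to matter, even after 24 hours in preservative. Metformin and fish oil offer no comparable route to altered capture or FISH counts, and any lipaemia leaves largely with the plasma.

The count per 10,000 should be close to this person's true assay value, within ordinary counting variation, with no expected shift in either direction. Record the supplements, remove the plasma and lysis supernatant thoroughly, and proceed as planned. There is no need to stop biotin for this test.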